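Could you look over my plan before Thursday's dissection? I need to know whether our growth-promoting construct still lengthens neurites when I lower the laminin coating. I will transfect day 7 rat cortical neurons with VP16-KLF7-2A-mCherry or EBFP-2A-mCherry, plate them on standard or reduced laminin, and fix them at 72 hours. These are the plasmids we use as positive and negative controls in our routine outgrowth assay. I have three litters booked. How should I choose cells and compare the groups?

Most people would simply trace the mCherry-positive neurons, and that is the right choice here.

A linked reporter becomes a concern when a construct's activity has only been assumed from a relative. KLF6, for instance, can lose most of its effect on neurites as KLF6-2A-mCherry, so it is best expressed untagged, with one part separate reporter plasmid to four parts test plasmid. Your insert is VP16-KLF7, which works upstream of 2A-mCherry, and this very plasmid is already your positive control for growth. Keep it as it is.

1. Split each litter's neurons between the two plasmids, using equal amounts of DNA.
2. Plate each transfection on both coatings.
3. Fix at 72 hours and stain for βIII-tubulin.
4. Trace at least 200 red neurons per condition, with the well identities hidden.
5. Calculate a mean for each condition in each litter, and treat litters as your replicates.

Compare VP16-KLF7 with EBFP on each coating. To ask whether the benefit changes with laminin, test the interaction between construct and coating, with litter as a block.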